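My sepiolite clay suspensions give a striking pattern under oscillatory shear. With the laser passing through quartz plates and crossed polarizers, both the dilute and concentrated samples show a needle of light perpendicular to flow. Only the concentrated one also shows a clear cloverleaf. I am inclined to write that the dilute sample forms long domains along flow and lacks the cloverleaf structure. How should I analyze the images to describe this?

The usual approach is to read a perpendicular needle as flow-aligned domains, but the fixture or optics can draw the same needle through crossed polarizers and bury a weak cloverleaf.

Start with sample-free images at unchanged optical settings. Above all, take them at several lower plate rotations, since a single image may catch a clear patch. Rotate the upper plate too if you can. If needles appear, clean or find a clear position and remeasure. Exclude surviving artifacts as missing data, using the same blank-derived sectors for both concentrations.

Then plot intensity against azimuth in a fixed band of q = (4π/λ)sin[arctan(r/L)/2] beyond the beam stop, where λ is wavelength, r is distance from the beam center and L is sample-to-screen distance. Accept lobes that are reproducible, paired about 180° apart and insensitive to small mask changes. Otherwise, write "unresolved," and describe your blanks and masks in the caption.

Claim elongated domains only if the needle appears in no blank, survives cleaning and reloading, and tracks strain reproducibly.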